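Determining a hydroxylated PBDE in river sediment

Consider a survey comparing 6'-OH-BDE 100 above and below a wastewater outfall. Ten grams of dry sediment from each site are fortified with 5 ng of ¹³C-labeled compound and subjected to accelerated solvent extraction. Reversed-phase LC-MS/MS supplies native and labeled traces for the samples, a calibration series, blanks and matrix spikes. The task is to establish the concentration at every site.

The natural first move is to measure the one peak that matches the pure standard. With this compound, however, part of both the native and labeled material becomes an unidentified OH-pentaBDE that emerges slightly sooner. Extraction drives the change further than standards suggest. Ignoring the product reduces signal by roughly the fraction converted and may hide trace contamination.

Instead, treat the two peaks together. Establish their spacing by comparing a matrix spike with a standard, and let the labeled trace mark their positions in each run, since sediment alters retention. A native peak qualifies only with a coeluting labeled peak and a confirmation signal. The product can qualify alone, but should then be flagged.

In all runs, divide the combined native area by the combined labeled area to get R. Calibration against the native/labeled concentration ratio gives slope a and intercept b, so here C = 0.5 × (R − b)/a ng/g.

The calculation presumes, without proof, that both species respond alike. Compare their proportions between channels and quote summed-area spike recoveries, as an underestimate approaching twofold can persist.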